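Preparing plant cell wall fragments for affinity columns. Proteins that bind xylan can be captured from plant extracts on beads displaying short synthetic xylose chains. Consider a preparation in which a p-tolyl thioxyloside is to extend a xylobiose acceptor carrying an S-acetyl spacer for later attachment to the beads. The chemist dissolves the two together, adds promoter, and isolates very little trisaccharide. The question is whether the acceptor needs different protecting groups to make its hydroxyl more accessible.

A quick verdict of steric hindrance would blame the hydroxyl while overlooking the spacer. Reagents that activate thioglycosides probably react with thioesters as well, however remote, and premixing can nearly abolish an otherwise sound coupling. The poor yield therefore says little about the protecting groups.

The first remedy is preactivation, in which the promoter is spent before the acceptor appears. The donor is dried over sieves in dichloromethane and cooled to −78 °C. It receives AgOTf (3 equivalents) and, after five minutes, p-toluenesulfenyl chloride (strictly 1.0 equivalent). Only when TLC confirms complete activation is the acceptor (0.9 equivalent) slowly introduced. The mixture is brought to −20 °C over an hour and quenched with diisopropylethylamine when coupling ends.

Favorable pairs yield about 70%, although the generality of this rescue is uncertain. A small reaction tests it, provided that the product shows the expected mass and a thioester carbon signal near 195 ppm. Where the activated donor is too short-lived, an imidate donor or late introduction of sulfur avoids the conflict.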